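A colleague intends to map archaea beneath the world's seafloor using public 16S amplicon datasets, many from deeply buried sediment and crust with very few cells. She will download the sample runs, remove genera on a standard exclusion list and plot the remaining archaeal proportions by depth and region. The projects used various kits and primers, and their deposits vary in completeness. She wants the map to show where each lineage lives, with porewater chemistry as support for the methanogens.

The plan needs evidence of residence from within each project. Archaeal reads, methanogens among them, occur in extraction blanks from deep subsurface sequencing. The exclusion list retains every taxon it does not name, so remaining in the table says nothing about origin. Deletion also inflates what is left: discard half the reads and every surviving proportion doubles. Nor can porewater chemistry decide the matter, since a methanogen sequence looks equally plausible at a methane-rich site whether or not it came from the core.

I recommend the following changes.

1. Retrieve each project's raw control runs, including extraction blanks, no-template reactions, field blanks and drilling fluid. Ask the depositors for any that are missing, including those sequenced without visible PCR product.

2. Confirm that the blanks shared reagent lots and archaea-detecting primers with the samples. This check matters most. Archaeal primers qualify, as do V4V5 primers designed for both domains. A blank amplified only with bacterial primers cannot clear an archaeon.

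3. Process samples and controls together into exact sequence variants, and compare their counts before deleting anything. SourceTracker, with controls as sources, is an optional addition that is workable for bacteria, though I would not assume that either comparison beats a list.

4. Keep comparisons within projects. Control communities differ, so one expedition's blanks cannot fill the gap in another's.

5. Score a variant as a probable resident where it recurs in samples and is missing from both laboratory and field controls. Score its origin as unresolved where blanks contain it at similar levels or suitable controls are unavailable.

Unresolved records may well include true inhabitants, so they should not be plotted as absences. She should build the distribution map from probable residents and show the low-biomass projects without matching controls in a separate layer, as detections of unresolved origin.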